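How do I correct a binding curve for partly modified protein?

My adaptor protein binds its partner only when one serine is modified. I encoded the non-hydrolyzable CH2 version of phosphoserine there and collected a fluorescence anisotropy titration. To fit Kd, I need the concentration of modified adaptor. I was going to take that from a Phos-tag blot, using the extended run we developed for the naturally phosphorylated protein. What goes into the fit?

Shorten the run before measuring that concentration. Despite pKa expectations, analog-bearing protein can lag far behind both phosphoserine and serine forms. Extended runs can blur its band, understating your concentration and therefore Kd.

Try an 8% gel at 25 mA for 100–120 minutes, allowing serine and phosphoserine to overlap. Load standards of all three, because this behavior has little testing across proteins. Blot the full resolving gel and locate the high band matching the analog standard. Fit using total adaptor concentration multiplied by upper / (upper + lower).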